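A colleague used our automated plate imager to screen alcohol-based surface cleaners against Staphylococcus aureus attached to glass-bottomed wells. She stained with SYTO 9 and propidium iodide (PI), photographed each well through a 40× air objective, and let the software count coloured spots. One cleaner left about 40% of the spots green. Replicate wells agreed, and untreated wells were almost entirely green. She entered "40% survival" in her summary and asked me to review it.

The entry should read "at most 40% survival and at least 60% membrane damage among imaged cells."

SYTO 9 binds the cell perimeter as well as nucleic acids, and PI does not displace it there. A damaged cell that has apparently lost its nucleic acids therefore becomes a green ring without red signal. Like any widefield microscope, the plate imager blurs that ring into a spot. Replicates share this error, and healthy controls cannot expose it.

She should examine the green cells in treated, untreated and killed samples by structured illumination microscopy. Using separate channels, she should count green interiors without PI (I), red interiors (R) and hollow rings (H). The intact fraction is I/(I+R+H). If half her green cells were hollow, 40% would become 20%. Claiming survival also requires colony counts.

The evidence for rings is qualitative and labs' results are mixed, so she should check each cleaner she shortlists. She should also look for red shells around green interiors, which suggest extracellular nucleic acids and, if common, invalidate both limits.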